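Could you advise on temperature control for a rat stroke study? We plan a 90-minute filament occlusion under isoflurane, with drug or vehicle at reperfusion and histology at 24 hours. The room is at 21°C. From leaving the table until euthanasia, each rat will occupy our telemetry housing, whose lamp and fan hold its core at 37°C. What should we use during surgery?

An ordinary feedback pad will do, and here is why. Any procedure with a handover invites the question of whether control stops before the subject can manage alone. Rats moved from a pad to unheated cages at 21°C can drop to about 34.5°C within an hour of waking, probably because their heat regulation is still impaired. That could protect the brain and muddy a drug comparison.

But such a fall needs a period in which lost heat goes unreplaced. Your housing responds to each animal's own core temperature right up to the endpoint, so the room never gets that opportunity.

Use a rectal probe with the pad set to 37°C from induction to wound closure, then transfer the rats as planned. You need no additional recovery mats.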